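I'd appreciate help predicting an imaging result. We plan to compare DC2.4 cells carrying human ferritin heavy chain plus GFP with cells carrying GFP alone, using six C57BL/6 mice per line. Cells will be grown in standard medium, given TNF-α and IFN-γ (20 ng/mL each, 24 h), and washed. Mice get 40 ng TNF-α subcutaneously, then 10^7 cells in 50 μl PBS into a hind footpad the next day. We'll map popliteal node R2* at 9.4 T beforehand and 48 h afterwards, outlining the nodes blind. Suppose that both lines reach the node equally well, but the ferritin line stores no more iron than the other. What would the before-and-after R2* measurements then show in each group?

The iron that could generate contrast starts in the culture medium, which supplies little. Washing removes the extracellular portion, and most cellular iron then stays in the footpad, since typically only a few percent of injected dendritic cells reach the node. Iron from dying cells is recycled by macrophages. With equal stores and equal migration, both groups receive the same small amount. Extra ferritin could repackage that iron and alter its relaxivity, but the protein shell gives essentially no contrast, and dilution among host cells should make any packaging effect negligible.

The node itself also changes. TNF-α and ten million activated cells will recruit lymphocytes and fluid. Higher water content tends to lower R2*, and enlargement reduces the contribution of edge voxels affected by surrounding fat. This could shift values from baseline, but both groups receive essentially the same stimulus, and 48 hours is early for a substantial adaptive response to human ferritin.

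Both groups should therefore show little change in R2*, possibly a modest fall with swelling, and no ferritin-specific rise. The before-and-after changes should be indistinguishable between groups despite successful migration, which GFP histology could confirm.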